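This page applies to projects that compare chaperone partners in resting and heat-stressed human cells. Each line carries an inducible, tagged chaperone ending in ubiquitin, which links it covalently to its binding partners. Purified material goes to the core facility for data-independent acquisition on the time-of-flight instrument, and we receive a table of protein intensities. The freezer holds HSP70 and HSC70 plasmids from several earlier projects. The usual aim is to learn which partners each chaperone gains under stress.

1. **Sequence every stock and convert its ubiquitin to K48R.** This choice can decide whether there is any signal. Wild-type ubiquitin can eliminate virtually all HSC70 hits while leaving HSP70 productive, so success with one bait does not qualify a vector for another. Lysine 48 probably seeds chains that direct trapped complexes to the proteasome, and no acquisition mode can recover protein destroyed before lysis. Convert the working baits too, because mixed variants can imitate specificity.
2. **Prepare ΔGG and ubiquitin-only controls for each temperature.** Deleting the final two glycines prevents trapping and reveals background. Ubiquitin alone reveals capture that does not depend on the chaperone.
3. **Blot before booking the instrument.** A ladder with the active fusion, absent with ΔGG, confirms conjugation.
4. **Collect about twelve active and twelve ΔGG samples per bait and condition.** Smaller sets find far fewer partners. Purify under denaturing conditions to remove noncovalent binders.
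5. **Normalize to recovered bait, then impute gaps from the lowest 5% of intensities.** This corrects for uneven recovery and treats undetected proteins as scarce.
6. **Test within each condition.** Enrichment equals mean active intensity divided by mean ΔGG intensity. Reassign labels at random 1,000 times for p-values, and apply a 5% false discovery rate to limit chance hits.
7. **Discard ubiquitin-only hits and repeat independently.** Lists shift with cell state, so recurring partners deserve priority.
8. **Include a substrate-binding mutant, such as HSC70 V438F.** Partners that disappear are likely clients.
9. **Look for HOP, HIP and HSP90.** They indicate a working experiment. If the table has almost no hits, recheck residue 48 before changing linkers or instrument settings.

Support for step 1 comes from a single human cell line, and degradation was not measured directly. A sensible but untested check is to compare ladders from both variants with and without brief proteasome inhibition.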